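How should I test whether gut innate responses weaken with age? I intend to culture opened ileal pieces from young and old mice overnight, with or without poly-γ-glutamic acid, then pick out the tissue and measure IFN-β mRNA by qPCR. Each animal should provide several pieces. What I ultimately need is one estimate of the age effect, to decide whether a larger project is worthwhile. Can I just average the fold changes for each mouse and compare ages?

Change the harvest before choosing the statistics. Ileal explants can shed villi into their medium. In BALB/c distal ileum given this polymer for 18 hours, IFN-β mRNA goes up in the shed villi, without a clear increase in the remaining wall or Peyer's patches. Picking out only the tissue could make both ages look unresponsive. Expect that risk in your animals, and check where the response lies at each age.

1. Cut 1-cm distal pieces and sort them by whether they carry a patch. Pair treated and control pieces of the same type within each mouse. Villi from both types respond, but those from patch-bearing pieces respond more, so an uneven mix could pass for an age effect.

2. At harvest, gently rinse each piece and well with cold PBS, and add the rinses to that well's medium.

3. Try 500 × g for 5 minutes at 4 °C, using a microscope to establish whether this brings the villi down.

4. Lyse the pellet straight away and homogenize the piece in another tube. Assay both, since the distribution of a response varies with conditions. Early in murine norovirus infection, for example, patches respond more than villi.

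5. Compare pellet RNA yield and integrity across treatments and ages. A difference in shedding or survival would complicate any claim about responsiveness.

6. For every sample, calculate ΔCq = Cq(IFN-β) − Cq(reference). For each matched pair and fraction, fold change is 2^−(treated ΔCq − control ΔCq).

7. Average replicate log2 fold changes within each mouse, keeping fractions and piece types apart. Compare ages with the mouse as the unit.

To drop the pellets later, you would first compare both fractions at about 4 hours and at your endpoint, and use tissue alone only at a time when it shows the response equally well. For now, collect both, and base the project decision on the age effect within each fraction.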